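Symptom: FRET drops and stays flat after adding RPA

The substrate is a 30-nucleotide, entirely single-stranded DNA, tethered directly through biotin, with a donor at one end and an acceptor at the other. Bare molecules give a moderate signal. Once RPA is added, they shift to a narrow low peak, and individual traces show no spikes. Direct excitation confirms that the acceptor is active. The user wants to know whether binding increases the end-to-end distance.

Interpretation: This is the expected signal when binding moves the ends apart, and the substrate needs no redesign.

A flat, low trace deserves more suspicion when an overhang is attached to a duplex and the question is whether it loops back. There, the tip can approach duplex sites away from a junction acceptor, and several acceptor positions should be compared. This substrate has no duplex, and the dyes already mark the two ends whose separation is wanted.

Action: Proceed with the standard analysis.

1. Correct for background, donor leakage and detection efficiency.
2. Exclude donor-only molecules and frames recorded after bleaching.
3. Compare bare and bound efficiencies in the same buffer.
4. If a distance is needed, use r = R0 × (1/E − 1)^(1/6), where R0 is the Förster radius. Treat it as approximate, particularly at very low efficiency or if protein alters dye brightness.

Report that RPA increases the apparent end-to-end distance and that no close approach of the ends was detected at the frame time used.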